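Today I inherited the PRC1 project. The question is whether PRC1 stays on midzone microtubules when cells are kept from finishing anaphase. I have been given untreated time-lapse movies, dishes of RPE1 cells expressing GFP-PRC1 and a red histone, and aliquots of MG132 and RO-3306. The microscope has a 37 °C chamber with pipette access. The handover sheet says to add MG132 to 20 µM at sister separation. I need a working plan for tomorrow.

My first concern is whether the drug can act in time. It has to take effect after enough securin has gone for separation, but before the remaining cyclin B is lost. In Drosophila S2 cells it acts too slowly for dosing at onset, and I would have to treat many marked metaphases and keep those entering anaphase about 30–60 minutes later. These cells are RPE1, though, and at 20 µM they respond quickly enough. I will follow the sheet.

1. I will film some untreated divisions first, to establish when chromosomes decondense and nuclei reform under tomorrow's conditions.
2. I will dilute the MG132 in warm medium beforehand, so that a single addition gives 20 µM in the dish.
3. I will pick a metaphase cell in drug-free medium and image it often enough to catch the first separation.
4. At onset I will add the drug, record the time and leave it in. Being 1–2 minutes early is fine, but being 1–2 minutes late fails. If I miss the moment, I will choose another cell before dosing.
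5. I will keep filming, looking for chromatids that remain separated and condensed, with no new nuclei, long after controls would have exited.
6. In a few cells I will add 10 µM RO-3306 after 30–60 minutes of arrest. Almost immediate exit would show that the hold depends on Cdk1.
7. I will start each attempt with a fresh dish, since every cell in the old one has been exposed.

For analysis, I need to watch each movie right through. Held cells can return to a metaphase-like arrangement, and each chromatid mass may build its own spindle, so I will measure PRC1 only before that reorganisation. This is an anaphase-like state with persistent Cdk1 activity, so I will interpret it alongside the untreated movies.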